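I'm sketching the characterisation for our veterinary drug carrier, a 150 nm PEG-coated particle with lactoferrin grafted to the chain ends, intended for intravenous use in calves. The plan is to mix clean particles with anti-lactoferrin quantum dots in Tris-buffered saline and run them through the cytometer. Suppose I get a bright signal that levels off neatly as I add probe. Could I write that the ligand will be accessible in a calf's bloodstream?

I could only write that the probe binds in Tris-buffered saline. With transferrin adsorbed on polystyrene, or corona IgG on polystyrene and silica, these probes give around 5–20% of their buffer signal in 50% human serum or plasma, even after the free target is removed. I can't borrow that figure for a grafted ligand on PEG in calf serum, but it is a risk I need to check.

So the main addition is a second titration, in 50% calf serum depleted of lactoferrin. Both series get one hour at 37 °C with agitation. I'll read them unwashed, subtract a probe-only blank for each medium, and compare plateaus.

On the cytometer, I'll set scatter thresholds to leave out free dots, then increase the carrier concentration until side scatter stands above background. That intentionally puts many particles in each event. The concentration must then stay the same in every tube, or a more dilute sample will pass for poorer binding.

If serum reads lower, I need two more samples, both brought back to that concentration after washing. One spends an hour in depleted serum, gets washed, and is labelled in buffer. If it is dim, I'm looking at epitope loss or lasting coverage. The other is labelled in buffer, washed, and read in depleted serum. If that is dim, I should suspect optical interference or bound probe coming off. If both are as bright as the buffer sample, serum hinders binding while present, whether by acting on the carrier or on the probe.

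Any claim about targeting will get its own receptor-binding or uptake assay. For this section, I'll run both media, keep the buffer value if they agree, and otherwise run the controls and report each plateau as anti-lactoferrin probe binding in its stated medium.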